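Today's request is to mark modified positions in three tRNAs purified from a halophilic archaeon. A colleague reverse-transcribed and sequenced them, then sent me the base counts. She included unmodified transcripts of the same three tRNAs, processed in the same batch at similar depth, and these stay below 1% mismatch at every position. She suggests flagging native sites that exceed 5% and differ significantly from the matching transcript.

I first need to know whether an unmodified position could reach 5%. It can in archaeal OTTR-seq libraries made with BoMoC, where G and C often have enough background to cross that line and pass a significance test. With such data I would start at 10% for G/C and leave A/U at 5%.

Her transcripts answer the question for this batch. They cover the same positions in the same sequence contexts, and every G and C is under 1%, just like every A and U. Raising the G/C threshold would only risk losing real, weaker signals.

I'll use her rule as written. At each position I'll divide mismatches by coverage, compare native and transcript counts with a one-sided Fisher's exact test, and apply Benjamini–Hochberg correction. Anything above 5% with adjusted p < 0.05 gets flagged, whichever base it is. I'll look over calls beside strong signals for spillover, and remind her that modifications which leave copying undisturbed will be missing from the list.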